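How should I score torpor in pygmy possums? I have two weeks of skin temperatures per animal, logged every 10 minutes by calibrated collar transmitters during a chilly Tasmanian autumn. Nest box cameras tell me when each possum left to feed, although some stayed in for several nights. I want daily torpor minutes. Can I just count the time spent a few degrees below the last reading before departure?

Best answer: That reading may itself be cold, which lowers your threshold and hides torpor. Days of cold skin can drag down the mode too. Instead, pool each possum's readings, take the 80th percentile and subtract 3°C. Count runs of at least two readings below that line.

Then plot the percentile on each trace and confirm that it lies among truly warm readings, which requires over a fifth to be warm. Otherwise, report durations as lower bounds. This rule comes from bats and lacks physiological validation, so try other percentiles and margins.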